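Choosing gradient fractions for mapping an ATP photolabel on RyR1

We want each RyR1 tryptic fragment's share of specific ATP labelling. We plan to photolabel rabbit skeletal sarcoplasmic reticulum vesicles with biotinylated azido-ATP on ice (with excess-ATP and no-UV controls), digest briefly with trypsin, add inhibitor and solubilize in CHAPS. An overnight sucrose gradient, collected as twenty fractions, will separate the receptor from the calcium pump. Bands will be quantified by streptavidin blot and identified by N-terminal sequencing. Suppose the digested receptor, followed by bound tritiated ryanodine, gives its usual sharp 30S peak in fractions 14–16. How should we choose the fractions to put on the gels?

Start with what the ryanodine peak reports. Ryanodine binds in the pore of the assembled tetramer, so counts in fractions 14–16 locate channels that still hold together. Trypsinized RyR1 does stay largely assembled through noncovalent contacts, which makes pooling that peak tempting. Your measurement, though, is each fragment's share of all specific receptor labelling, and that requires accounting for any labelled piece that leaves.

Would a sharp peak at the usual position exclude such a loss? Losing 30 kDa from each 565 kDa subunit removes about five percent of the mass, which would move the peak only around half a fraction. A clipped peripheral piece has all night in CHAPS to dissociate, carrying its covalent label to the top of the gradient while ryanodine binding looks normal. It may never happen, but if it does, peak fractions alone would miss a site and inflate every remaining share.

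The calcium pump is the argument for ignoring the upper fractions. It is abundant and binds ATP, so its fragments will show labelling that needs UV and is competed by ATP, just like the receptor's. Your controls cannot distinguish them. That makes identification harder, but it does not show that receptor pieces are absent, and your sequencing can assign bands that are adequately resolved. Endogenous biotinylated proteins worry me less because they appear without UV, and continued digestion should be limited by the inhibitor.

I would therefore choose by following the biotin. Blot equal proportions of all twenty fractions and any pellet, with the matching controls, beside a known amount of unfractionated digest to check recovery. Take forward every fraction containing a specifically labelled band, and establish the identity of the light bands before dismissing them as pump. Then sum each RyR1 fragment across the gradient before calculating shares. Fractions 14–16 may well prove to hold nearly everything, but I am quite sure the ryanodine profile alone cannot establish that.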